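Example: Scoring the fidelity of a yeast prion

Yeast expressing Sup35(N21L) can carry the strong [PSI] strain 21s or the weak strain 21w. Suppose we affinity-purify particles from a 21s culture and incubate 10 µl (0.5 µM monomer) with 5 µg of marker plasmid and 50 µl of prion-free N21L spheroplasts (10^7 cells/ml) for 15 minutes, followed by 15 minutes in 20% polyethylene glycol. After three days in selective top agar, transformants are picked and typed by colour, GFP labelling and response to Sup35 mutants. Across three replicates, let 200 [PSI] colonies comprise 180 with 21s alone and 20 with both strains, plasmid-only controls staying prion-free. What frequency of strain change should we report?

Let's put three categories on the board: 180 colonies with 21s alone, 20 with both strains, and none with 21w alone. The clean plasmid-only controls tell us that the prions came from the preparation.

Could that preparation already contain 21w, with mixed colonies arising from double uptake? We have about 3 × 10^12 monomers for 5 × 10^5 spheroplasts, so particles greatly outnumber cells and we cannot assume single uptake from the dose. But particles supplied are very different from seeds that enter and establish, and the empty category gives us a better test.

If the two strains arrived independently, some cells receiving 21w would miss 21s and form purely weak colonies. Even if half of the competent cells acquired 21s, we would expect about ten of our twenty 21w-containing colonies to be purely weak, and the chance of finding none would be about one in a million. For that absence to reach even 5% probability, about 86% of competent cells would have to acquire 21s. Contamination therefore needs nearly saturating infection, as well as substantial 21w in a culture typed as 21s. That is an unlikely combination, and the share of prion-free transformants on our existing plates offers a check. A 21s infection that gives rise to 21w as the colony grows explains the pattern directly.

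We should also keep the denominator straight. Each colony represents many divisions, and weak seeds can be masked by strong ones, so we are counting colonies with a detectable change. We cannot turn that into a rate per division or per templating event.

We report that 10% of [PSI] transformants (20 of 200, with a 95% interval of roughly 7–15%) showed strain change, all as mixed 21s and 21w colonies. The likeliest reading is that 21w arose from 21s after infection.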